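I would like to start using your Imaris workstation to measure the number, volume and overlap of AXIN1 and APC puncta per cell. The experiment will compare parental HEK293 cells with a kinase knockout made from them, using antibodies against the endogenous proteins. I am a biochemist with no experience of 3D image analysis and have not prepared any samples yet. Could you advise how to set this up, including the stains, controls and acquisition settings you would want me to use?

I'd start with a small staining pilot, because your cell line could change the plan. HEK293 cells express adenoviral E1B-55K, which can gather endogenous AXIN1 and APC into a large juxtanuclear aggregate. This could dominate both volume and overlap without representing normal destruction complexes. Such bodies aren't prominent in every stock, and size or position alone won't identify them, so co-stain AXIN1 and E1B-55K in both lines first. If E1B-55K overlaps or surrounds a body, score it separately, check that E1B-55K knockdown disperses it, and plan to confirm key findings in a line such as RPE-1.

For the experiment itself, I'd use the following:

- Grow cells to 50 to 60% confluence on coated #1.5 coverslips. Fix in 4% formaldehyde for 15 minutes, permeabilise in 0.2% Triton for 10, and block in 3% BSA. Use a non-hardening mountant to preserve height.
- Choose AXIN1, APC and E1B-55K antibodies from different species or isotypes, with cross-adsorbed Alexa Fluor 488, 568 and 647 secondaries, plus DAPI. Per-cell counts also need a boundary stain such as phalloidin. With only four channels, keep E1B-55K and use a 405 nm phalloidin in place of DAPI.
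- Include knockdown of each target for specificity, secondary-only samples for background, and single stains for bleed-through. Overnight tankyrase inhibitor (1 µM G007-LK) is a useful positive control for AXIN1 staining, though here it may just brighten the aggregate. A second knockout clone or a rescue guards against clonal differences.
- Acquire whole-cell confocal stacks with a 60× or 63× 1.4 NA oil objective, a 1 Airy unit pinhole, roughly 70 nm pixels and 0.2 µm steps. Scan sequentially, avoid saturation and keep settings identical. Image multicolour beads to check channel alignment.
- Aim for about 35 cells per line in each of three independent experiments, choosing fields by DAPI or phalloidin and treating experiments as your replicates.

In Imaris, use Cells for boundaries and Surfaces for large bodies. Make an E1B-55K mask and fill its holes, because the protein forms a shell around the aggregate. Outside that mask, use Spots for small puncta, with thresholds fixed from the AXIN1 and APC knockdown controls. Puncta below about 250 nm have no measurable true volume, so report their intensity instead. For overlap, count AXIN1 spots within about 300 nm of an APC spot and compare with randomised positions.

Bring the pilot's original microscope files to the workstation before preparing the full set.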